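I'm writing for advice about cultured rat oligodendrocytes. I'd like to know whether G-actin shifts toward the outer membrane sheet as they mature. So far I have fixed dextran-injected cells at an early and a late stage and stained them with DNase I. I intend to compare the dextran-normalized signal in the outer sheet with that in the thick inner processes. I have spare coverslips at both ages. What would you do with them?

Use them to measure detergent-resistant staining in both regions at both ages. Your probe recognizes pointed ends and mitochondria in addition to G-actin, and maturation can rearrange either, imitating a shift in monomer.

At each age, fix half the coverslips first. Permeabilize the rest while alive, using 1% Triton X-100 for 3–5 minutes in an osmotically matched PIPES, EGTA, magnesium, and PEG buffer with phalloidin and taxol. Wash these once before fixing. Apply 5 µg/mL DNase I to all of them and collect matched, background-subtracted images away from nuclei.

A region's residual fraction, f, is its mean DNase I intensity after live extraction divided by its mean in fixed-first cells. Present it next to your dextran-normalized ratio, R. Then see whether the age difference persists in R × (1 − f), treating that as an unvalidated estimate that requires full monomer washout and preservation of other sites.

Sparse evidence from growth cones suggests that organelle-rich regions retain the most signal, making outer enrichment look too small. Your inner processes may do likewise, but only your f values can establish that.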